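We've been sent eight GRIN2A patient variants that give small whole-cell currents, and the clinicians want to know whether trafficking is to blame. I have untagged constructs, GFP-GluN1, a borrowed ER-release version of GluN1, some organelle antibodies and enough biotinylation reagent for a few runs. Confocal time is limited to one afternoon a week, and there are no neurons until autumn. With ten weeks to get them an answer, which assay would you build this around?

Build it around surface biotinylation in HEK293 cells, using untagged GluN2A with GFP-GluN1. GluN2A needs GluN1 to reach the surface, so its surface-to-total ratio reports delivery without confocal time.

Spend two weeks piloting wild type, five on three independent runs of all eight, and three on follow-up. Order more sulfo-NHS-SS-biotin now, plus a GluN2A antibody whose epitope your variants retain. Label at 0.5 mg/ml for 30 minutes on ice, including wild-type, no-biotin and cytosolic protein controls. Culture with AP5 and 7-chlorokynurenate to limit toxicity.

Low ratios implicate trafficking, low totals suggest poor expression or stability, and normal results point to channel function. Save ER release and organelle staining for the trafficking hits. Score release by surface staining at 60 minutes, since even wild-type GluN1/GluN2A may not visibly accumulate in the Golgi. That may vary between setups, so check both readouts with wild type first.

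If you have a cytometer and the GFP is extracellular, surface anti-GFP staining is faster, provided GluN1 alone stays inside.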